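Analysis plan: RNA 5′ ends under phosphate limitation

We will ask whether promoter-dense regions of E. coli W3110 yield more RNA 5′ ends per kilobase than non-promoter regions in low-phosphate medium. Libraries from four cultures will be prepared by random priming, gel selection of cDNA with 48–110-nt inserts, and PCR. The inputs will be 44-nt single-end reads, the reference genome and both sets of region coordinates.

We will first plot where 3′ adapter begins in a sample of each library's raw reads. We anticipate adapter in roughly half, even after gel selection, so whole-read matching alone could undercount promoter-dense regions. It will be used alone only if adapter is uncommon and alignment is nearly complete.

Otherwise, we will retain exact matches and rematch the remaining reads after each single-base 3′ truncation, provisionally to 14 nt. A length will qualify only if real reads map clearly more frequently than shuffled reads.

Counts will be indexed by 5′ position, strand and matched length, in both unique-only and weighted form (1/n at each of n locations). Short insert lengths will be assigned only where recognizable adapter follows the match, and will not be reported as transcript lengths.

Because pooling could mask regional differences, enrichment will be calculated for both sets at every length as (regional reads / all mapped reads of that length) / (combined region length / genome length), with 1 indicating uniform coverage. We will conclude that the sets differ if the difference holds in unique reads of qualifying lengths.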